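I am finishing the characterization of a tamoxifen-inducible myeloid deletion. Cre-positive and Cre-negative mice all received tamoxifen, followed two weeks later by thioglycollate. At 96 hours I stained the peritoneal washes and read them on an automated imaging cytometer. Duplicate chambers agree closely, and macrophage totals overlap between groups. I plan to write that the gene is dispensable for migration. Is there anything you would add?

Add a four-hour exit challenge and, regardless of its outcome, a transwell assay. Even a perfectly precise cytometer measures only the standing population, which could stay unchanged if deletion slows arrival and departure together.

At 96 hours, randomize each Cre group to intraperitoneal LPS or PBS, then image the washes collected four hours later. Divide the LPS geometric mean by the PBS geometric mean within each group, and compare these ratios directly. Control counts must clearly fall. Higher retention after deletion, together with weaker transwell migration of LPS-unexposed cells, indicates a defect despite your overlapping totals.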